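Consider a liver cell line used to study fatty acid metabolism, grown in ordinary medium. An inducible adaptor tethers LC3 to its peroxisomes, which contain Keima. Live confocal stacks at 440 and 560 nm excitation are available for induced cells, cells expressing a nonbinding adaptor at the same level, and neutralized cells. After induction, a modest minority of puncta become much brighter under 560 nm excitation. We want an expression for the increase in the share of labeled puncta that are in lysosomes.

A hasty report might call the modest response an undercount and scale it upward, which would overstate delivery. That concern belongs to lipid droplets forced into lysosomes, where the fat can weaken acidification and trigger export. Here the cargo is peroxisomes. They metabolize fatty acids but carry no store of neutral lipid, so the usual threshold analysis applies, as follows.

Begin with one punctum containing N reporter molecules. After background subtraction, its intensities are I560 = N × g(pH) and I440 = N × h(pH), where g and h give the brightness per molecule at fixed microscope settings. Acid raises g and lowers h. Segment on I560 + I440 so that puncta in either state are found.

Dividing gives R = I560/I440 = g(pH)/h(pH). The amount of reporter cancels, leaving a measure of local pH.

Next, relate pH to location. With a pKa near 6.5, the share of Keima in its acidic form is 1/(1 + 10^(pH − 6.5)). This is roughly a tenth at pH 7.5 and above 95% in a normal lysosome at pH 4.5 to 5. Free and delivered peroxisomes therefore have well-separated ratios.

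Set the boundary at the 99th percentile of R in neutralized cells, and use it for both adaptors. Plot the distributions with that boundary marked. For each cell, calculate:

p = puncta above the boundary / all labeled puncta.

If a fraction f is in lysosomes, nearly all of those puncta pass, along with roughly 1% of the others. Thus p ≈ f + 0.01(1 − f), which is close to f. Subtracting the control removes most of that small offset:

Increase in lysosomal share ≈ p(induced) − p(nonbinding).

Average over cells within each independent culture, calculate this difference for each replicate, and report its mean and confidence interval. The increase can be read directly as induced pexophagy.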